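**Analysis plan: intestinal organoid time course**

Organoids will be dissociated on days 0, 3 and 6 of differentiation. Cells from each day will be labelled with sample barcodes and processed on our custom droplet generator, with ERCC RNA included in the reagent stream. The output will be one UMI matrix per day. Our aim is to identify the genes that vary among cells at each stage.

A quick ERCC-fitted threshold could wrongly dismiss variable genes, because spike-ins can be much noisier than endogenous transcripts. We will exclude them and calculate a depth-adjusted Poisson baseline, fitting no dispersion.

For each day's n cells, gene counts k_i and endogenous totals N_i give M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). We will compare V/M, expected to be one, with repeated Poisson(N_i × M) simulations, controlling false discoveries.

Because results elsewhere are mixed, we will first check that uniform RNA gives V ≈ M on our device.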